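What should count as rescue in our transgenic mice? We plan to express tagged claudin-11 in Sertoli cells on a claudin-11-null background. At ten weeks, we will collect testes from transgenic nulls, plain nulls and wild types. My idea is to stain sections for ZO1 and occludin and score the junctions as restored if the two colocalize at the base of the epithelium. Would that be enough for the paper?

**Best answer:** That quick score would count your unrescued nulls as rescued. Adult claudin-11-null mice already show basal ZO1–occludin colocalization in sections, alongside fragmented ZO1 in whole-mounted tubules and a barrier that lets antibody-sized molecules through.

To learn what the transgene does, take a few mice of each genotype. Section one testis, and stain intact lengths of teased tubule from the other for ZO1. Project the near wall by confocal microscopy and score coded images. Wild types should have closed cell outlines, so repair the preparation if they don't. In the sections, add JAM1 and claudin-3. In nulls, ZO1 overlaps less with the first and no longer overlaps with the second.

Then test function in separate fresh testes. Put 15 μl (10 μl in small testes) of 10 mg/ml sulfo-NHS-LC-biotin, in phosphate-buffered saline with 2 mM CaCl₂, between the tubules. Chill on ice for 30 minutes, fix, section and stain for biotin. Claim junction rescue if the outlines are continuous and the tracer is held at the junctions.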